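Metabolite profiling is meant to tell us how much of each small molecule is in blood plasma. We separate the molecules, give them a charge and weigh them. Remove most of the sodium beforehand, and some amino acids give larger signals, probably because sodium was hindering that charging step. So a faint signal can reflect a substance's surroundings as much as the substance itself.

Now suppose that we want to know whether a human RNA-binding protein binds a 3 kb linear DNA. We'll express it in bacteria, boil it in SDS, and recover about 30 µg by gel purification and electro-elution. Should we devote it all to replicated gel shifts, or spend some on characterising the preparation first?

Again, we would be judging a molecule without knowing its surroundings. Our sodium is bacterial RNA, and our lost signal is the shift. You might expect SDS to strip RNA away, but it can come through boiling, electrophoresis and elution, and then mask DNA binding, probably by sitting where DNA would. Replicates could simply repeat a false negative.

So take the second route. Incubate 500 ng with RNases A and T1, at 0.5 and 20 units, for half an hour at 37°C, and look on stained agarose for material that disappears. Then titrate treated and mock-treated protein side by side, with an RNase-plus-DNA lane to catch shifts caused by the enzyme. Make sure that the RNA has gone and the protein is still dissolved. If not, try anion exchange, or wash with urea on a column and refold.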